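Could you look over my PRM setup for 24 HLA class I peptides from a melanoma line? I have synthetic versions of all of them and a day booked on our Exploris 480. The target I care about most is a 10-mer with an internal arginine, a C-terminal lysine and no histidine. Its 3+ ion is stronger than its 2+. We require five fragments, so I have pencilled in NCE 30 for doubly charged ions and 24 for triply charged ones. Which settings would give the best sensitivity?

For that 3+ ion, I would pencil in about 16. It has three protons but only two basic side chains, and the extra proton probably helps break the backbone with very little energy. The C-terminal lysine does not change that. Its 2+ form may prefer a setting some ten units higher, although that gap rests on little evidence and needs measuring.

Your five-fragment requirement does not justify 24. Several specific fragments can already be strong at half the default, and further energy can destroy the long ones. Here is how I would spend the day.

1. Total the Arg, Lys and His residues in each peptide, leaving out the N-terminal amine. Put precursors whose charge exceeds that total first in the queue. For the others, begin with 26 to 30 and sweep them afterwards, since some will also improve.
2. Pool the synthetic peptides so that no two precursors share an isolation window, and infuse each pool.
3. For every charge state, acquire NCE 4 to 42 in steps of 2, with five scans per setting in random order. Keep the low end, because starting at 20 could skip your main target's peak.
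4. Retain fragments of at least three residues, and remove precursor-derived ions.
5. Average the five scans and rank the fragments afresh at each energy. Choose the setting where the fifth-ranked fragment has the greatest absolute intensity, even if plenty of precursor survives there.
6. Make sure the score declines on either side. Divide it by the score at NCE 30. A ratio of 1.5 or more, with p below 0.05 in a one-sided Welch's test, is a clear benefit.
7. Check by LC-MS which charge state dominates, and record reference spectra at the energies you chose.

Enter those energies individually in your target list, and measure them again if you change instruments.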